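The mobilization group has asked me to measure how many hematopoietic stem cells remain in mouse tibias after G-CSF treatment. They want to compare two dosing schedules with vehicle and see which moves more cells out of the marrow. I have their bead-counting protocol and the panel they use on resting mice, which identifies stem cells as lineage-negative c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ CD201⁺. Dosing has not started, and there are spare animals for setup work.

My main concern is that a cell can leave this gate without leaving the tibia. G-CSF lowers CD201, as LPS does within four hours. Keeping that requirement would credit a schedule with mobilization merely for dimming the marker.

I will end the gating one step sooner, at viable lineage-negative singlets that are c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺. Cells per tibia will equal (gated events ÷ bead events) × beads added ÷ fraction of tibial marrow stained. CD201 gets a separate table showing intensity, percentage positive and both subset counts, with a fluorescence-minus-one cutoff.

The conventional count appears stable four hours after LPS, but that evidence is sparse and does not extend to G-CSF, which really does move cells. I will use the spare mice for a time course and overlay Sca-1 and c-Kit across groups. If they shift along with the total, I will compare counts with and without Sca-1 to look for stray progenitors. I will also sample blood and spleen for evidence of departure. These counts describe phenotype, and function would need transplants.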